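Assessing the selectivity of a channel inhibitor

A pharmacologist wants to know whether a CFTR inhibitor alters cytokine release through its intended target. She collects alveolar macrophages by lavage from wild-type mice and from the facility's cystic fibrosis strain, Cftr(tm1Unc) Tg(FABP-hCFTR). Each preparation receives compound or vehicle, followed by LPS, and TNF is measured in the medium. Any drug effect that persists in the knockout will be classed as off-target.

That verdict could label an on-target effect as off-target. Although this strain's human CFTR transgene was designed for the intestine, it is expressed in marrow-derived macrophages and has been reported in alveolar macrophages. The drug may still have its target. Likewise, normal TNF release with vehicle would not make CFTR dispensable. Channel activity from the transgene in these cells remains unproven, but a selectivity control requires demonstrated absence.

The essential remedy is to lavage Cftr-null mice that carry no rescue transgene, using wild-type littermates for comparison. Then qualify the lavaged cells. Treat their RNA with DNase and perform two RT-PCR assays, one specific for the disrupted mouse region and one able to detect human CFTR. A mouse assay alone would pass cells that express the transgene. Wild-type macrophages and CFTR-positive human epithelium show that the assays work, and omitting reverse transcriptase tests for DNA carryover. Finally, examine protein with an antibody reactive to both species.

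Only an effect that persists in cells verified as deficient supports an off-target mechanism.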